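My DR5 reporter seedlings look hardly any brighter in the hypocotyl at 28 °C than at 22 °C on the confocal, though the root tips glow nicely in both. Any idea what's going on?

My best bet is that DR5 is simply too insensitive there. The root tip has a strong auxin maximum, whereas the warm-induced rise in the hypocotyl is modest and spread across large, vacuolated cells. Glowing roots show that the reporter works, but settings chosen for them will miss a faint hypocotyl signal. Set the gain on a warm hypocotyl, let the roots saturate, open the pinhole a little and keep everything identical between treatments. Use a narrow emission window to exclude chlorophyll, with a nontransgenic seedling to show the background.

Timing is the next possibility. Auxin rises within hours of warming, so after several days at 28 °C you may have missed the biggest difference. Grow seedlings at 22 °C for four or five days, shift half, and image at about 4, 8 and 24 hours alongside unshifted controls. Take matching stacks of the upper hypocotyl and cotyledon petioles in 10 to 15 seedlings per group, and compare background-subtracted summed intensities. Mount only a few at a time, so they don't sit cooling on the bench.

It's also possible that the seedlings aren't responding much, and this is the quickest thing to check. If hypocotyls aren't clearly longer after three or four days at 28 °C, verify the plate temperature and check the light. Bright continuous light or long days can suppress the response in seedlings warmed from germination, so dim to around 10 µmol/m²/s or grow them cool for four days first, as above. If they are longer, treat some with 1 to 10 µM IAA for six hours or overnight. Little brightening points to your settings or a line that expresses poorly in shoots, while strong brightening suggests that the warm response is too small or you've missed it.

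Should DR5 stay flat, switch to DR5v2, which is more sensitive, or DII-VENUS or R2D2, where the DII signal falls as auxin rises. Often the easier route is qPCR for YUC8, IAA19 and IAA29 in shoots two to four hours after the shift. A flat DR5 image alone isn't evidence that auxin signalling is unchanged.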